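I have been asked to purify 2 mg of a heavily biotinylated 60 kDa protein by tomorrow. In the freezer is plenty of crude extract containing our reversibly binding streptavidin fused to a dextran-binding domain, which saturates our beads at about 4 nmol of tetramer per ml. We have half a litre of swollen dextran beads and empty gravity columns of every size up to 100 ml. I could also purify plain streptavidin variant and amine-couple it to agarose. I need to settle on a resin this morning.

My instinct is to use the fusion, since I can purify and immobilize it straight from extract. Would its low density hurt me? That matters when the bed is limited, because densely coupled agarose can bind about twice as much per millilitre despite its poorer efficiency. But I have ample beads, extract and large columns, so I can simply pour the bed I need. I will use the fusion.

With two usable sites and an efficiency of 0.75, I estimate 4 × 2 × 0.75 × 60 ÷ 1,000 = 0.36 mg/ml. I will run it half saturated so that detached ligand can rebind, leaving 0.18 mg/ml. At 80% loading, 2 mg needs about 14 ml, so I will pour 15 ml. The many biotins should keep the target bound.

That efficiency is only a starting guess. I will first overload a small column for 30 minutes, subtract the protein in the flow-through and washes from the input, and assay the eluate. If binding is lower than expected, I will add resin.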